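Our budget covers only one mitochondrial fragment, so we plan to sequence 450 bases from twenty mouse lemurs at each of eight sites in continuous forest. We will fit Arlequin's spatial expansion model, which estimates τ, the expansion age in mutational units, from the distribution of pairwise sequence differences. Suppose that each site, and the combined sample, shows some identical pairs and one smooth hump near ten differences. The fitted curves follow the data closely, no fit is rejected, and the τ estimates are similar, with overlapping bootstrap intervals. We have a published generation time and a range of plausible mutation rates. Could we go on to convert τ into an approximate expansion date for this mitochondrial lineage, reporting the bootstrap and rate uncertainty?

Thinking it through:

Identical pairs alongside a single hump are what the spatial expansion model predicts when local groups exchange a limited number of migrants. Some lineages meet recently within their own site, while the rest trace back to around the expansion. Female mouse lemurs tend to remain near their birthplace, so continuous forest need not mean free mixing. The model estimates migration separately, however, and therefore allows for this local relatedness.

Failure to reject a fit is weak evidence alone, and the eight sites share one mitochondrial genealogy, so their agreement is not eight independent confirmations. Still, a population of long-stable size usually gives ragged distributions with several peaks, reflecting a few deep branches. One smooth hump, retained in the combined sample, suggests that many lineages separated at about the same time. Arlequin's parametric bootstrap simulates genealogies, so the intervals include that source of chance under the model. A selective sweep could produce a similar pattern, but it would also be an expansion of this mitochondrial lineage, which is all that is being dated.

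Repeated substitutions could hide some divergence. Ten differences in 450 bases is about 2.2%, for which the correction is negligible if sites change evenly. Even if all changes fell within a fifth of the sites, divergence there would be about 11%, and the correction would be roughly a tenth. That is small beside the usual uncertainty in mitochondrial rates, which the plan already carries forward. The short fragment likewise limits precision, but a peak near ten is well separated from zero and provides a usable signal.

Yes, the conversion is reasonable, and confidence in it as an approximate, model-based lineage date is fairly high. Go ahead as planned, dividing τ by twice the mutation rate per generation for the whole fragment, multiplying by generation time, and reporting the bootstrap and rate uncertainty.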